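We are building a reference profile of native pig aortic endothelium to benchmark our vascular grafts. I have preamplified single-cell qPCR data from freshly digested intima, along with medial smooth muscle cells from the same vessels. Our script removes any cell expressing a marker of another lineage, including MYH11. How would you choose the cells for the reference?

Look at MYH11 levels before running that script. Preamplification may reveal traces in every endothelial cell, and the script would delete them all. The evidence is slight and comes from mice, so plot your intimal and medial cells together.

If weak signal is general, place a threshold midway between their median Ct values, within a clear gap. Take CDH5-positive cells with later or undetected MYH11, setting overlaps aside.

Then confirm that endothelial ADGRF5 and ADGRL4 are expressed and smooth muscle LGR6 and MRGPRF are low, after checking that these markers distinguish the lineages in pigs.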